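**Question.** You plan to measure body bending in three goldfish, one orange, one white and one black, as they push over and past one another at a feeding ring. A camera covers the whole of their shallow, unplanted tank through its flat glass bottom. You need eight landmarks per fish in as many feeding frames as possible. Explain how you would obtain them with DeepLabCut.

**Model answer.** Distortion by surface ripples is the familiar concern when filming fish, but this camera views them from below.

What matters more is that the measurements are wanted while several bodies cross in the image. A multi-animal tracker has to detect landmarks, join them into individuals and follow those individuals between frames. During overlap it tends to discard points and confuse identities, probably because there are several plausible ways to join them.

At the ring, a tail lying across a neighbor could be dropped or given to the wrong head. If the sharpest turns occur in the scramble, the surviving frames would understate bending. In mice, labeling more frames barely reduces such losses. The evidence is limited and mostly from mice, so for goldfish this is a suspicion to test.

The fish form a fixed group, remain in view and differ in color. Under those conditions, a single-animal project with identity written into the part names may recover more correct points, since it predicts every one. I would set `multianimal=False`, define 24 parts such as `orange_snout` and `black_snout`, and link the skeleton within fish only. I would label about 200 frames per round, including many crossings, until accuracy leveled off, and train a multi-animal project on the same annotations.

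On held-out feeding scenes, I would tally wrong positions, wrong parts and wrong identities separately. I would choose by correct points divided by all hand-labeled points, because dividing by predicted points conceals whatever a tracker leaves out.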